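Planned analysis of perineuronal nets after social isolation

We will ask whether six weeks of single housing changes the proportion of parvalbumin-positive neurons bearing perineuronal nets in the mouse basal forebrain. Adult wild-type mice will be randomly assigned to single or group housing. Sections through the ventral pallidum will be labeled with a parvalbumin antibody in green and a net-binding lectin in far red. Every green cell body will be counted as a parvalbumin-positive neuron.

Cell identity will be taken directly from the green signal. Fluorescence can mislead in this region when it comes from a Vgat-IRES-Cre reporter cross, which can mark most cholinergic neurons along with its intended targets, according to limited observations with ZsGreen. Adult virus is the default for that driver, whereas ChAT-Cre usually works comparably by either route, and differing results among labs make ChAT staining part of such work. Our animals carry neither Cre nor a reporter. The antibody detects protein present at fixation, so the ordinary analysis applies.

1. Slides will be coded so that the person imaging and scoring them does not know the housing condition.
2. Every fourth section through the ventral pallidum will be sampled from a random starting point, and the region will be outlined using the same atlas landmarks in each animal.
3. Confocal stacks will be acquired at fixed settings, with both groups represented in every session.
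4. Green cell bodies will be marked within counting frames while the far-red channel is hidden. Each will be counted once, where its top first comes into focus.
5. The far-red channel will then be revealed. A cell will be scored as bearing a net when lectin signal surrounds at least half of its perimeter.
6. For each mouse, the number of net-bearing green cells will be divided by the total number of green cells. Values from cagemates will be averaged, because housing is applied to the cage.
7. The conditions will be compared with a two-sided Welch's t-test on the cage values, at a significance level of 0.05.

All sampled green neurons will enter the denominator as planned, and we will report the difference between housing conditions in percentage points with its 95% confidence interval.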